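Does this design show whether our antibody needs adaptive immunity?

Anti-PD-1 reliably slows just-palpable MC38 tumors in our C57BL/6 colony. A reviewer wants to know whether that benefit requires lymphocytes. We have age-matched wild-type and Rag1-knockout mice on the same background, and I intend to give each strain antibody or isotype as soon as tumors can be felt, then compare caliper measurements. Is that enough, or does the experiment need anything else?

Best answer: Your four arms are enough.

This design can mislead when mice have a reduced but functional T-cell pool, as they do after antibody depletion and thymectomy. The survivors may suffice against a tiny MC38 tumor, so both hosts respond and the deficit stays hidden. With such animals, you would pilot several starting sizes, including 100–200 mm³. If larger tumors resisted the antibody even in controls, giving chemoradiotherapy first might separate the hosts, although evidence for that is limited.

Your mice are Rag1 knockouts, however. They make no mature T or B cells, so there are no surviving T cells to carry the response. You also know that your wild-type mice benefit at this starting size. Go ahead:

1. Confirm genotypes, and match the strains for sex and housing.
2. Implant your usual MC38 inoculum subcutaneously, using one cell preparation for all animals.
3. As tumors become palpable, randomize within each strain to anti-PD-1 or isotype. Enroll by size, since tumors may appear sooner in knockouts.
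4. Give both strains your established dose and schedule.
5. Measure three times a week, blind to treatment, until the approved humane endpoint. Calculate volume as length × width²/2.
6. Fit a mixed model to log volume, accounting for repeated measurements of each mouse, and test genotype × treatment × time. This asks whether the antibody's effect on growth differs between strains.

Benefit in wild-type mice that disappears in knockouts, supported by that interaction, indicates a requirement for adaptive lymphocytes. It does not single out CD8 cells, because the knockouts lack other T cells and B cells too.

MC38 responses are mixed across laboratories, especially at larger sizes, so check that the wild-type arms separate in this run before interpreting the knockouts.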